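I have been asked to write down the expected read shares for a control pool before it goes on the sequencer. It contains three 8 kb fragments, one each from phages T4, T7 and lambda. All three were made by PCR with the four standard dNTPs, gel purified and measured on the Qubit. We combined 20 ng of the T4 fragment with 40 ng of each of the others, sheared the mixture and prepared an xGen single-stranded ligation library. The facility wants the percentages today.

Seeing T4 next to a Qubit reading makes me pause. DNA extracted from wild-type T4 particles has glucosylated, hydroxymethylated cytosines, and the dye appears to report only about a third of it. A pool made from those readings holds extra T4, which a ligation library then reveals as an excess of reads.

But that depends on the modified bases being in the tube. These fragments were copied with standard dNTPs, so the T4 product contains ordinary cytosine, just like the other two. Any native template left after amplification and gel purification is negligible. I have no reason to distrust one reading more than another, and tripling the T4 mass would introduce an error.

I will therefore divide each measured mass by the 100 ng total, as usual. That gives 20% of mapped reads for T4, 40% for T7 and 40% for lambda. Since the fragments are equally long, those are also their shares by copy number. I will send these figures and expect only the normal scatter from pipetting and library preparation.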